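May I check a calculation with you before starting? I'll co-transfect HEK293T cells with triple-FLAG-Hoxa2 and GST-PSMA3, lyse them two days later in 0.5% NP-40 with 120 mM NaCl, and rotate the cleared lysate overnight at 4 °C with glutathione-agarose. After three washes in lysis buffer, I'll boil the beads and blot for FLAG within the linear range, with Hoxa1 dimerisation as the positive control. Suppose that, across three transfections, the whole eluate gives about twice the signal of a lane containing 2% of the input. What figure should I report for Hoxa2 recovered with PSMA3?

I get 2 × 2% = 4%, since the whole eluate was loaded and both signals are in the linear range. What I need to check is whether the two lanes are comparable.

Both contain the same tagged protein, denatured and detected on one blot, so antibody response should cancel. The eluate has spent a night at 4 °C and been washed, but losses there are part of what recovery means. I would just make sure the 2% comes from the same cleared lysate that went onto the beads.

What doesn't cancel is Hoxa2 sticking to the beads or GST, which adds only to the eluate and isn't measured by the Hoxa1 control. After clearing and three detergent washes, I'd roughly expect a few tenths of a percent of input or less. It would need to be around ten times that to explain this signal, so I think it is unlikely to dominate. A parallel GST-only pull-down would measure it and support calling the binding specific.

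I would report that about 4% of the soluble input FLAG-Hoxa2 was recovered with GST-PSMA3, giving the spread across the three transfections. That is recovery under these conditions, uncorrected for background, and it doesn't measure the fraction bound inside cells.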